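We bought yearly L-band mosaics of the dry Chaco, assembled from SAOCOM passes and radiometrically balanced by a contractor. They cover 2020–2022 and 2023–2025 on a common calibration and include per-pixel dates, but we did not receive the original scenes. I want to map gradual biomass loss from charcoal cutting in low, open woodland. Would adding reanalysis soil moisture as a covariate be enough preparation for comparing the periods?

It may not be. As with ALOS mosaics, balancing can leave path offsets that barely follow moisture yet resemble cutting.

Map annual percentage change for all nine early–late pairings, separating path combinations by acquisition gap. In overlapping windows several paths wide, flag combinations whose quartiles, or share of woodland above the all-pairing median, fall outside the local 10th–90th percentiles. Discard areas flagged in most windows, then weight each year by its retained pairings when compositing. These thresholds come from ALOS work, so vary them and check that seams fade while known clearings persist.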